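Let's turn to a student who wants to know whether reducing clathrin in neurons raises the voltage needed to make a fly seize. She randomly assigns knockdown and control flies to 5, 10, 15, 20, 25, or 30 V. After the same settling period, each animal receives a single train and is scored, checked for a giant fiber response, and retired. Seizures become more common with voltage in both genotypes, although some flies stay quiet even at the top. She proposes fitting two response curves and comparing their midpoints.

Is she entitled to do that? Think about when voltage data of this kind can mislead us. If one fly climbs through a series of voltages, the trains that fail to trigger a seizure can apparently protect it against later ones, even minutes afterward and to different degrees in different genotypes. The evidence for that is modest, but in such an experiment we would check by starting separate flies at a high voltage.

Now look at what her animals received. Each had one train. A fly tested at 30 V had never experienced 5 or 10 V, so there was no earlier train to protect it. Her plan is sound, and she can proceed.

First, she removes preparations that failed the giant fiber check and records how many came from each group. A damaged preparation tells her nothing about resistance.

Second, she plots the fraction seizing at each voltage for each genotype, with binomial confidence intervals. Healthy flies that stayed quiet remain in the denominator.

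Third, she fits a logistic regression for each genotype, writing the log odds of seizure as a + bV, where V is voltage. She compares the curves with the plotted fractions to make sure they describe the data.

Fourth, she calculates each midpoint as −a/b. That is the voltage at which half the flies are expected to seize. She gets an interval for the difference between midpoints by resampling flies within each genotype and voltage, then refitting.

Finally, she checks that both midpoints lie within the tested range. If one curve never reaches half, she should report that and avoid extrapolating. If the slopes differ substantially, she should describe the whole curves as well.

Should the knockdown's midpoint be higher, with an interval for the difference that excludes zero, she can give it the ordinary reading: these flies need a stronger stimulus to seize.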